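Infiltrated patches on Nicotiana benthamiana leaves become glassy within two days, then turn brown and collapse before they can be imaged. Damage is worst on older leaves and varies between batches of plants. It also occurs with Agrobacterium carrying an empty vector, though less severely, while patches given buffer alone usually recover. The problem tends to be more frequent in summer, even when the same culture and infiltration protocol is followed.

This is most likely a reaction to Agrobacterium itself, worsened by heat and leaf age, with your construct adding stress.

- Lower the inoculum to OD600 0.1 to 0.3 per strain, ideally under 0.6 in total. Wash fresh cells in 10 mM MES (pH 5.6), 10 mM MgCl2 and 150 µM acetosyringone.
- Keep plants at 21 to 23 °C, out of direct sun, and let patches dry uncovered.
- Use young, expanded leaves on four- to five-week-old plants.

To separate dose from heat, infiltrate construct and empty vector at OD600 0.05, 0.2 and 0.5, comparing a cool chamber with your usual space. Image at 36 to 48 hours. If empty vector still causes collapse, restreak to exclude contamination and try GV3101, which is usually gentle. If only your construct does, use a weaker or inducible promoter.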